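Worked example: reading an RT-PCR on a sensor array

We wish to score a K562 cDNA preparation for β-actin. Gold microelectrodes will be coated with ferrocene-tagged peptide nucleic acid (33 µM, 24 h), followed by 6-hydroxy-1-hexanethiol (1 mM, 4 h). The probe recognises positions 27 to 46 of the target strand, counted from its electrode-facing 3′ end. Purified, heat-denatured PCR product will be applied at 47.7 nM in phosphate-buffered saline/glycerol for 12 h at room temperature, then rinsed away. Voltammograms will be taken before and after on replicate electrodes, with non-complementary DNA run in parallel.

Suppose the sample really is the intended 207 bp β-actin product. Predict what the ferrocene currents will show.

The ferrocene current will fall clearly on electrodes given the β-actin product, while those given non-complementary DNA will change little.

Before hybridisation, the flexible probe lets its ferrocene approach the gold and exchange electrons readily. Binding the target creates a stiff duplex that restricts this approach, so the peak shrinks.

The binding position leaves 26 nucleotides hanging towards the electrode and 161 towards the solution. Could the inner tail prevent binding? It would have to act as a rigid obstacle, but single-stranded DNA bends over a nanometre or two and can turn aside above the hydroxyhexanethiol layer, which also limits sticking to the gold. Crowding may slow capture, but twelve hours is generous and a 20-base PNA–DNA duplex is very stable at room temperature. Some product will reanneal in solution, although 47.7 nM supplies roughly 3 × 10¹⁰ target strands per microlitre, so a microelectrode needs to capture only a small fraction.

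A consistent fractional decrease across replicates, exceeding that of the parallel control, scores the preparation as β-actin positive.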